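Can a helpful preparation step throw away something you need? Proteins made in cell extract are often precipitated and unfolded in urea to speed their entry into mitochondria. Those with strong targeting sequences can enter less efficiently afterwards, probably because they have lost helpers picked up from the extract.

Consider also separating ribosomes into subunits with EDTA. Taking away magnesium parts the subunits, but also sheds some of their proteins, which then seem never to have belonged. Each treatment does more than its assigned job.

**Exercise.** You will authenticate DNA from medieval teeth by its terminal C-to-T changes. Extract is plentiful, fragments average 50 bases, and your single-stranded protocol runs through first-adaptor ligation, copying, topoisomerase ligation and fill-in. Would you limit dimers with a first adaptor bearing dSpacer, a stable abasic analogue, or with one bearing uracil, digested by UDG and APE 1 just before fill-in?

**Solution.** One option treats the whole mixture to eliminate one ingredient, and whatever else is sensitive may go with it. UDG, which excises uracil, matches the urea treatment or EDTA. The sample's deaminated cytosines, themselves uracils, match the helpers and ribosomal proteins. They remain at risk because the second adaptor joins the original strand, and its copy is incomplete during digestion.

In this protocol, digestion erases the 3′ C-to-T rise but leaves the 5′ rise, for reasons nobody has established. Yield and mapping rate stay ordinary, so you could reject truly ancient material for having half a signature.

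Take the dSpacer option, which retains damage at both ends. Order the adaptor short, 5′-phosphorylated and HPLC-purified, add no UDG or APE 1, and use uracil-tolerant polymerases for copying and PCR. Confirm dimer suppression with a blank. Digestion controls dimers better at very low input, so dilute an extract serially to find your working limit. Finally, sequence shallowly and plot each end separately.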